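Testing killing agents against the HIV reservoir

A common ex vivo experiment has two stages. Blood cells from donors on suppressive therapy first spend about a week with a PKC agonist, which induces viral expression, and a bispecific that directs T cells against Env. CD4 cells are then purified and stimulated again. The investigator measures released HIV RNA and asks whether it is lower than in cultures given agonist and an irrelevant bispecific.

That comparison needs two supporting arms in every donor: vehicle and agonist alone. Agonist pretreatment can itself depress the second response, potentially hiding the bispecific's contribution. Allow for this in perhaps half of donors, although that estimate is weakly supported.

Calculate each donor's ratio of agonist-only to vehicle RNA, and use a predefined rule to flag decreases larger than replicate variation. Equal RNA in the active and control arms of a flagged donor leaves killing ability unresolved. Retain all donors, and present results both overall and by agonist effect.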